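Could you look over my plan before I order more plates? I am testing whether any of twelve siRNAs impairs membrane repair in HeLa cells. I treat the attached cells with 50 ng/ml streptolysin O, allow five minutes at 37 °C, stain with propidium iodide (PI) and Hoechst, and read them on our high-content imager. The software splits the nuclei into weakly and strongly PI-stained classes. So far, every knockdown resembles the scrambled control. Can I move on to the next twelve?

Retest these first. Cells that only partly reseal admit a little PI, so your software probably classes them as repaired. A mild wound and five minutes of recovery may also let slow cells catch up.

Export the per-nucleus intensities. For each siRNA, put the threshold at the 99th percentile of toxin-free wells, omitting already dead cells, and keep it fixed across doses.

On new plates, bind 50–300 ng/ml toxin on ice for five minutes. Add warm calcium-containing buffer for 90 seconds, chill, and only then stain for five minutes. Keep a five-minute recovery plate to distinguish delay from lasting failure.

Calculate incomplete resealing as 100 × (P − P₀)/(100 − P₀), where P and P₀ are the percentages above threshold with and without toxin. Compare knockdowns where the scrambled control begins to fail, overlaying histograms to see whether the weak class has brightened. Calcium-free wells will show whether wounding was equal.

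The evidence is limited and labs report mixed results, so score your plates both ways to check whether this matters on your imager.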